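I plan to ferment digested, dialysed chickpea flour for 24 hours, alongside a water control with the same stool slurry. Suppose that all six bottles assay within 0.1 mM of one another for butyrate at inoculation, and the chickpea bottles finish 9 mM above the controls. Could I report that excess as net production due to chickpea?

Best answer: People will worry about butyrate from the stool itself, but your control shares the slurry. The subtler issue is naming a total after one contributor, since any others inflate it. A dividing cell's weight gain, for instance, can overstate biosynthesis, possibly because the cell takes up ions as it swells.

The equivalent here is acid that survives dialysis and enters with the food, later posing as a microbial product. That requires the food cultures to start above the control, and the error equals that gap. Yours would be at most 0.1 mM against an effect of 9 mM.

So ordinary endpoint subtraction is adequate. Take the chickpea mean minus the control mean, give its uncertainty across replicates, and report it as net butyrate production.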